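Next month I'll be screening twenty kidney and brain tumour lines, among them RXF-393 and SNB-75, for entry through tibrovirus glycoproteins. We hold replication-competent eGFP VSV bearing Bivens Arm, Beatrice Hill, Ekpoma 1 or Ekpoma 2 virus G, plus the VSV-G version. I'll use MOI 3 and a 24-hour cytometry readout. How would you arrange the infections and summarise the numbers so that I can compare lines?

Run all five viruses on all twenty lines, and report each of the hundred combinations as a percentage of eGFP-positive cells. Gate against uninfected wells of the same line, and keep a line if any virus infects it strongly.

The usual shortcut of qualifying lines with VSV-G would cost you RXF-393 and SNB-75. Both resist it, yet Beatrice Hill virus G infects both efficiently, and Bivens Arm virus G works well in RXF-393. They therefore support the core, and their block lies in VSV-G-mediated entry, although the responsible host feature is still unidentified. Don't substitute the Ekpoma glycoproteins as gatekeepers, because both are weak in SNB-75 despite their broad reach.

Show VSV-G beside the other results and never divide by it. It does not mark the most that the core can achieve, and a low value would exaggerate every other score for that line.

For VSV-G-negative lines, run all five viruses beside a susceptible reference and read at 24 and 72 hours. Mark lines that remain weak throughout as unresolved, and compare the rest on their percentages.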